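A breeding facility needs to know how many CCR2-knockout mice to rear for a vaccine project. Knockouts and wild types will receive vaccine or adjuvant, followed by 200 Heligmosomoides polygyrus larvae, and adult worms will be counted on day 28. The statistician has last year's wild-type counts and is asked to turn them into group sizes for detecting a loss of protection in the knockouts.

Each count requires a survivor, so expected counts = mice challenged × fraction surviving. Unvaccinated knockouts can die with intestinal bleeding as worms leave the gut wall on days 7–9, while vaccinated knockouts survive and clear them. As that fraction approaches zero, extra breeding cannot rescue the four-group interaction.

Therefore, power the study on vaccinated knockouts versus vaccinated wild types, with wild-type adjuvant controls verifying infection. Mortality evidence is thin, so pilot a few unvaccinated knockouts under humane endpoints. If losses occur, add matched groups for days 5–6. Record survival throughout.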